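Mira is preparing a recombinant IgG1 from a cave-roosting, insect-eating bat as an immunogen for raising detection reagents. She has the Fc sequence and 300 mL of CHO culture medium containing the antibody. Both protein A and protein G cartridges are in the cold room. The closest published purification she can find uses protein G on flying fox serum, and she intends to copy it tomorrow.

**1. Why should she first compare her own Fc with human IgG1?**

Resin binding depends on contact residues at the CH2–CH3 junction. She should align the sequences, mark the protein A and G contacts, and try protein A if its footprint is largely conserved. A few substitutions do not exclude it.

**2. Why is the published procedure a poor guide?**

Serum may combine subclasses that bind differently, while her culture makes only one. Even within flying foxes, the serum preference for protein G does not carry over: recombinant black flying fox IgG1 purifies on either resin. Copying the procedure could commit her needlessly to harsher elution, typically pH 2.7 instead of 3.0.

**3. What would settle the matter for her species?**

Binding by other bats' IgG1 is only predicted, so she needs a pilot. She should load protein A below capacity, wash at pH 7.4, elute at pH 3.0 and neutralise promptly. She should then compare heavy chain in the load, flow-through and eluate. Substantial unbound intact antibody calls for protein G, but free light chain does not.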